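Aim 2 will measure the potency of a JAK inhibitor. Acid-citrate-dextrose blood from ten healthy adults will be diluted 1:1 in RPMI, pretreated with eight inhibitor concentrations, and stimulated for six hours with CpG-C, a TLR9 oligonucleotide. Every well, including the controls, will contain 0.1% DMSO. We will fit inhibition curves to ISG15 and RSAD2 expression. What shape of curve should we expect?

Solvent effects are the usual objection, but DMSO is constant across the wells and cannot explain a trend with dose. My concern is that the signal to be inhibited has been assumed from a different preparation. Engaging a receptor does not guarantee the same output in every sample, because what surrounds a ligand can affect how it acts.

Here the assumption comes from isolated mononuclear cells (PBMCs), in which CpG-C induces interferon. If it fails to do so in blood, the drug will have nothing to suppress. The curves would lie flat near baseline, and a potent compound might be reported as inactive.

That is a real possibility. After six hours in diluted citrate-dextrose blood, CpG-C can produce a largely IL-1/NF-κB response with interferon-stimulated genes weak or absent, as can another oligonucleotide, ORN-8L. The small molecules R837 and R848 induce interferon signatures under the same conditions. An effect of plasma on oligonucleotides is only a suggested explanation, and laboratories do not all agree on the finding.

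Please add a pilot without inhibitor. Titrate CpG-C in matched blood and PBMCs, with R848 to show that the blood can make interferon and recombinant IFN-α to show that it can respond. Score ISG15, RSAD2, IFIT1 and MX1 separately from IL1B, IL6 and TNF, counting twofold induction over each donor's unstimulated well. Unless CpG-C gives a clear interferon signal in blood, build the curves on R837 or R848.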